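A window in a young minipig's skull is meant to let you revisit labelled brain cells months later. But the skull remodels while the brain tilts, and outer sites can end up beneath bone. You might blame the label, when the window now frames different cortex.

Ancient dental plaque offers another substitution. DNA from an unrecognised sister species gets counted as a familiar gum bacterium. The sister lacks some virulence genes and features more in old samples, so the bacterium seems to have gained them recently. Each time, the name on the sample stays while its contents change.

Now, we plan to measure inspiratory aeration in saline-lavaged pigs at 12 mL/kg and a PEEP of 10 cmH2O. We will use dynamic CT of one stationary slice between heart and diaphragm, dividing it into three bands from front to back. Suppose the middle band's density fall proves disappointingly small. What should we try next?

Our slice is the skull window, and the tissue descending into it is the sister species, counted under the original's name. Before blaming poor inflation, ask what that tissue is like.

In pigs it can be denser, by around 3 HU for each millimetre towards the hila. Its arrival hides some of the fall, so our figure is probably conservative. After lavage, movement is greatest in that middle band.

Not every lab finds this gradient, so test for it. Scan three adjacent slices together during ventilation, since breath holds allow extra recruitment. Get each band's inspiratory gradient, then its caudal displacement from registered volume scans, and subtract their product from the observed change. Expect a modest adjustment, roughly 5–15 HU for a whole slice, and verify it by following the same tissue between the volumes.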